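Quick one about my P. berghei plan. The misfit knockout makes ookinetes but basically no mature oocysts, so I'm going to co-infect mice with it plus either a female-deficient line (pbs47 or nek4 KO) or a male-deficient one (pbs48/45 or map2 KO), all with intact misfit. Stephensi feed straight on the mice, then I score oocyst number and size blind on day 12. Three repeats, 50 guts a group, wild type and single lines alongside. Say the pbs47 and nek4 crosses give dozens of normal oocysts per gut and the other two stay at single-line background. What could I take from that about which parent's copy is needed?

Your two negative crosses rely on the pbs48/45 and map2 knockouts supplying fertile females, since otherwise they would fail whichever copy mattered. Their defects are in male gamete attachment and formation, respectively, and their females remain fertile. The misfit knockout also makes ookinetes, so its males can fertilise. Those crosses should therefore produce zygotes with an intact maternal copy, which evidently isn't enough.

In the pbs47 and nek4 crosses, the partner supplies males with intact misfit, and these rescue the knockout's females. With two independent lines agreeing on each side, you can conclude that the paternal copy is required for normal oocyst development, and the maternal copy is neither necessary nor sufficient.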